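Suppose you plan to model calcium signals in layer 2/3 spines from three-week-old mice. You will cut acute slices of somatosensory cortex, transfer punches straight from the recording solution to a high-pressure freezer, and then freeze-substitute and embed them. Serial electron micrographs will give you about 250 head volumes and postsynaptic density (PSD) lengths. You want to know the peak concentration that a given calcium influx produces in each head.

**1. When might head sizes need adjusting before they enter such a model?**

The concern arises with chemical fixation and dehydration. In acute mouse cortical slices, these give heads about a fifth narrower than high-pressure freezing does, with no detectable difference in PSD length. Results vary between labs, so people using fixed slices should run their models with raw and enlarged heads, then check against frozen tissue if the answer changes.

**2. Does that concern apply to these samples?**

No, because the punches are frozen without prior fixation. The adjustment only converts fixed sizes to frozen ones. Multiplying these volumes by the conversion factor of 1.81 would make them about 80% too large for frozen tissue and dilute the predicted calcium signal.

**3. What should go into the model and the report?**

State how the tissue was prepared, and describe the sizes as those of frozen tissue, since calling them native would require a live reference. Then enter the head volumes and PSD lengths exactly as measured.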